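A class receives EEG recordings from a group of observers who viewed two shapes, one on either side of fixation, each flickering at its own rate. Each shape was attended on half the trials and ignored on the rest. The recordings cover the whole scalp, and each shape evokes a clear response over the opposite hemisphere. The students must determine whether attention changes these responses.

A lateral flicker response and its modulation by attention need not peak together, and the modulation can even be ipsilateral to the stimulus.

Question 1: Why is it insufficient to pick the strongest electrodes from pooled conditions?

Answer: Pooling prevents circular selection, but the choice still presumes that attention scales an unchanging scalp pattern. An effect in the other hemisphere would go unexamined.

Question 2: What should the students run?

Answer: They should apply a cluster-based permutation test to each shape's attended-minus-ignored maps, using all electrodes. They threshold paired t-values at p < .05 and sum adjoining values with matching signs. They then flip observers' whole maps in sign at random, at least 1,000 times, collecting the maximum absolute sum. Observed clusters must exceed the 95th percentile in magnitude, with further correction for multiple tags and measures.

Question 3: Could they just test the ipsilateral side?

Answer: No. Evidence for ipsilateral effects is limited, and contralateral gain also occurs. Plotting both conditions alongside their difference shows which pattern their own data follow.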